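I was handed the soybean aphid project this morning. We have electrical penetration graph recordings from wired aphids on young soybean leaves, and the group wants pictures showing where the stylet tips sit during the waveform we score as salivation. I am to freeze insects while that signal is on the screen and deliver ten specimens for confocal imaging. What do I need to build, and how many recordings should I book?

My first thought was to douse the aphid in liquid nitrogen for speed. But that tends to knock it loose and drag out the stylets, my only pointer to the cell. I need the leaf between the stream and the insect.

So I'll build a rotating holder with an access hole and its own contact for the gold wire. The aphid can settle on the upturned underside of an attached leaf, and then I'll ease it over until it hangs below. With salivation still running on the trace, I'll pour on the top face.

Powdered dry ice goes on at once. I'll cut the leaf into 95% ethanol at −78.5 °C for at least two days, move it to −20 °C for at least one, and warm it slowly. I mustn't discard leaves without aphids, because broken stylets may remain.

Even so, only one freeze in two or three will keep its stylets. Ten specimens means 20 to 30 freezes, plus spares for dissection. This arrangement rests on experience with thin melon leaves, without a measured advantage, so I'll pilot it on soybean first.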